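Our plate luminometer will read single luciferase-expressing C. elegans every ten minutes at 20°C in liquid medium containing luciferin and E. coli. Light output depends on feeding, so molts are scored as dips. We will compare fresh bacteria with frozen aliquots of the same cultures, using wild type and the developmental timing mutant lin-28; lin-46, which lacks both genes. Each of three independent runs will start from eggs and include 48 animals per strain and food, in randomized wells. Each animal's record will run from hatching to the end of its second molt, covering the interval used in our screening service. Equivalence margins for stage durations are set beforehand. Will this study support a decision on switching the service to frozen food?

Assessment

Reading every ten minutes seems ample for events on this scale. At 20°C the first two larval stages together take roughly a day, and each molt stops feeding for around two hours, giving about twelve readings per dip. Rounding a boundary to the nearest reading adds an error of about three minutes, which is small beside the hour or so by which I would expect individual animals to differ.

Freezing could damage some bacteria and change how much the worms eat or how brightly they glow. But molts are scored against each animal's own signal, so even a twofold change in brightness should leave a deep dip recognizable. Running out of food is also unlikely, since a young larva weighs well under a microgram and an ordinary feeding suspension supplies hundreds of micrograms per well. If frozen food is less nourishing and slows development, that is exactly what the comparison should detect.

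The mutant makes me pause, because losing lin-28 alone skips second-stage cell fates and ends molting early. However, loss of lin-46 largely suppresses those defects, so the double mutant should provide both molts needed here. Any remaining difference in its pace applies to both foods. Effects appearing only in later stages would be missed, but the service stops at the second molt too, so they would not affect this decision.

That leaves precision. There are 144 animals per strain and food, and with a standard deviation of one hour, the difference between foods has a standard error of about seven minutes, near one percent of a stage. Variation in the food effect between runs could widen that, but using the same cultures for both foods removes much of the batch variation, and randomized wells spread out temperature gradients. The preset margins also prevent a noisy result from passing as equivalence.

I am fairly confident that this study will support the decision for the interval the service uses. Go ahead as planned.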